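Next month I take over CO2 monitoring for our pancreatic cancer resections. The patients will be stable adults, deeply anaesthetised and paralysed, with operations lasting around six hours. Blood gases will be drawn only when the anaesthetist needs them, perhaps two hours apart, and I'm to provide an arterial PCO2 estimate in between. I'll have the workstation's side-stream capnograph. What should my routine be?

My first thought is to copy the end-tidal number, but dead space pulls it about 5 mm Hg low. Adding 5 won't rescue it, as the gap varies, increases with PaCO2 and gets very erratic beyond 50.

What I need is the breath after a hold. With the anaesthetist, I'll confirm that the patient is passive and the circulation can stand apnoea. We'll set 10 breaths a minute with inspiration to expiration near 1:2, hold at end-inspiration for 10 seconds, and read the end of the first 4-second exhalation. Then the old settings go back. That wipes out the average underestimate and reads 1–2 above pre-hold PaCO2. It doesn't tighten the scatter in surgical patients, so I must allow up to about 8 either way.

If a machine has no pause, we can inflate to 30 cm H2O for 10 seconds where tolerated. That can be done, but its accuracy is an open question, so I'd confirm it runs 1–2 over paired gases.

For the first several patients, whenever a gas is needed anyway, I'll note the ordinary value, the value after a 4-second expiration alone, and the post-hold value. If long expiration is enough, I'll omit the hold. If only the full manoeuvre matches, 1–2 high with a standard deviation around 3, it stays. If both fail, we use blood.

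A post-hold value over about 48 suggests hypercapnia, with few false alarms. It can overlook a fifth to a third of cases, though, and real performance is probably worse than those loose figures.

Why does the gap close? Nobody knows for sure. Perhaps gas mixes, collapsed alveoli reopen and slow ones empty. Or CO2 building up during the pause may just offset continuing dilution, in which case a different dead space, cardiac output or hold length could spoil the match. So I can't claim dead space has gone.

I'll use the 10-second reading between gases, and ask for blood with instability, hypocapnia, obstructive disease, brain injury or suspected embolism, or whenever 8 mm Hg would change what we do.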